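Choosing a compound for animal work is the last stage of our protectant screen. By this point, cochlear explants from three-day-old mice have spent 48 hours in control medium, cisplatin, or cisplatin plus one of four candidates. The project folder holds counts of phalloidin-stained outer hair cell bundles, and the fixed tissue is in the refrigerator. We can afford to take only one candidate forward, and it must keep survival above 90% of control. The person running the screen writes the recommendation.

A bundle can remain on a cisplatin-treated explant after its cell body is gone. Such decapitation can add several points to apparent survival, enough to carry a candidate over our cutoff.

1. Add myosin VIIa staining to every group, because phalloidin at the surface cannot establish that a body is present.
2. Sample equal lengths at matched apical and basal positions. Keep the regions separate, since damage can vary along the cochlea.
3. Image down through the bodies and inspect single planes, because projections can place a remnant over its neighbor's body.
4. Count a bundle as an intact survivor only if it has its own body. This is the step that removes the inflation. List bodies without bundles separately, as they may be alive.
5. Calculate 100 × mean treated intact count / mean control intact count, and use this for the ranking and cutoff. Do not subtract a standard allowance, because remnants may differ among candidates.
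6. Describe the winner as preserving intact cells, since staining establishes neither function nor lasting survival.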